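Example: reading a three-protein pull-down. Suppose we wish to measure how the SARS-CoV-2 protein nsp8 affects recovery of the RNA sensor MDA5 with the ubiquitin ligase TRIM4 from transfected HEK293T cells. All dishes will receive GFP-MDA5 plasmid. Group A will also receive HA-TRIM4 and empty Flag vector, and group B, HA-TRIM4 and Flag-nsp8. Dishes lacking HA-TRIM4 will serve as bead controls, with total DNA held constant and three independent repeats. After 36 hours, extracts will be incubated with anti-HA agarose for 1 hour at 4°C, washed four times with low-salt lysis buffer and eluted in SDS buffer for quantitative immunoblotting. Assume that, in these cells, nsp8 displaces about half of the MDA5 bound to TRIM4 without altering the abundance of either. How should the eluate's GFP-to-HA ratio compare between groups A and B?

Anti-HA agarose captures HA-TRIM4, and GFP-MDA5 comes down with it to the extent that the two remain associated through the washes. The HA band therefore measures how much bait was recovered, and the GFP band measures the partner carried with it. Dividing GFP by HA gives MDA5 recovered per unit of TRIM4, correcting for small differences in capture and loading. Dishes lacking HA-TRIM4 show how much GFP-MDA5 sticks to the beads alone, and this signal should be subtracted first.

In group A, TRIM4 carries its full load of MDA5. In group B, the same amount of TRIM4 is captured, but nsp8 has displaced about half of that load. The HA bands should be similar, while the corrected GFP band in B should be about half as strong. Some complex may dissociate during the incubation and washes, but both groups are handled alike and should lose a similar fraction.

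We might wonder whether tagged, overexpressed proteins form associations that would not occur at natural levels. That would matter for a claim about infected cells with their own MDA5 and TRIM4. Here, however, we are measuring recovery from transfected cells, and the displacement is assumed to occur in those very cells. Both groups also share the same tagged bait and partner at the same abundance, so tagging and overexpression do not alter the predicted comparison.

**The GFP-to-HA ratio in group B should be about half that in group A.** If A is set to 1.0 within each repeat, B should average roughly 0.5 across the three repeats, with bands measured in the linear range of detection. The input extracts should show comparable GFP-MDA5 and HA-TRIM4 in the two groups, so the lower ratio reflects less MDA5 bound to each unit of TRIM4.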